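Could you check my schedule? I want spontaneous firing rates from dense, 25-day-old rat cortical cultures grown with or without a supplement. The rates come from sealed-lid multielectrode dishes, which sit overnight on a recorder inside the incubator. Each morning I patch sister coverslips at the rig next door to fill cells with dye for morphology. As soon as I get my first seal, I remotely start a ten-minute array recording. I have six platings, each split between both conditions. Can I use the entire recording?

Array data arise when electrodes beneath a culture pick up extracellular spikes from neurons that have grown over them. Nothing moves toward the cells or presses on them when acquisition starts.

Timing after a seal matters when a pipette approaches the network being measured. Outflow and indentation then set off a calcium wave, and responding neighbors stay more excitable for minutes, which calls for a 5 to 10 minute wait. Your pipette touches sister coverslips in another room. The wave has no path to the array cultures, so you can use all ten minutes and analyze them in the ordinary way.

1. Keep the overnight settling period. Record both conditions at the same age and the same interval after feeding.
2. Start acquisition whenever it is convenient, at a similar hour each day. The moment of your seal is irrelevant to these dishes.
3. Filter every recording identically and apply one detection rule, such as five times the estimated noise standard deviation. Inspect waveforms to remove electrical artifacts.
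4. Define an active electrode before looking at condition labels, and report how many each dish has, so that silent electrodes do not disappear from the comparison.
5. Divide each electrode's spike count by 600 seconds, then average across active electrodes within the dish. Call this a rate per electrode unless you have sorted the spikes into single units.
6. Average any replicate dishes, and subtract the control value from the supplemented value within each plating.
7. Plot the six differences and report their mean with a 95% confidence interval. Platings are your independent replicates, since electrodes in a dish share a network.

Your morning schedule can stay as it is.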